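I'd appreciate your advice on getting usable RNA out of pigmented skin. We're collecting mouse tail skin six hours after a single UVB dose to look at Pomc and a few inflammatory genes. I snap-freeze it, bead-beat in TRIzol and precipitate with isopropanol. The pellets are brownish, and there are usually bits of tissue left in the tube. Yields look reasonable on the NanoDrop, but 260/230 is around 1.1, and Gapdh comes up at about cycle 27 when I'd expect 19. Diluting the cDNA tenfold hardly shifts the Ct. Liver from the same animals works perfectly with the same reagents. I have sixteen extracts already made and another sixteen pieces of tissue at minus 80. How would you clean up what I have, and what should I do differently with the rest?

Melanin is very likely coming through with your RNA and inhibiting the enzymes. A tenfold dilution should add 3.3 cycles, so little change means you're diluting out a PCR inhibitor. Incomplete homogenization and guanidine or phenol carryover probably contribute, and melanin also inflates NanoDrop readings.

For the existing extracts, try two first:

- Use a melanin-removing column such as Zymo's OneStep PCR Inhibitor Removal kit, then a silica cleanup with DNase. Silica alone can leave pigment behind.
- Quantify by Qubit, check integrity and make fresh cDNA from 100 to 200 ng.
- Add BSA to the qPCR at about 0.5 µg/µL to bind residual melanin.

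For the remaining tissue:

- Pulverize 20 to 30 mg under liquid nitrogen, free of bone, then bead-beat in 1 mL TRIzol.
- Spin at 12,000 g for 10 minutes at 4°C and discard the pellet before adding chloroform.
- Load the aqueous phase, mixed with ethanol, onto a silica column, then use the same inhibitor removal step.

You're ready when dilution gives the expected shift and liver RNA amplifies equally well with or without skin RNA added before reverse transcription, after allowing for the skin's own signal. If inhibition persists, try CTAB-urea precipitation. Include no-RT controls because Pomc is scarce, and avoid comparing treatment groups prepared by different methods.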